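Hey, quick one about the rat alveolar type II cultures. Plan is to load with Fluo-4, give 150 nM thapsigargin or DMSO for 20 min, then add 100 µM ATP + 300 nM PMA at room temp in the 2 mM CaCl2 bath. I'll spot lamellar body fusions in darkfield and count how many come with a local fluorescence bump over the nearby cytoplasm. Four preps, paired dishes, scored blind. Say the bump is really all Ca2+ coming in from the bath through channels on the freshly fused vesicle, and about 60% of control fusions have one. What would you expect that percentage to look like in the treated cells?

I start from what thapsigargin does: it empties the ER by blocking SERCA, leaving the gradient from a 2 mM bath essentially intact. The usual test works best in cells where the event survives store depletion and the dye still has room to respond, so I need to check both for type II cells.

Would there still be fusions to score? ATP will lose its store-release spike, and thapsigargin may trigger some fusions during pretreatment. But PMA drives lamellar body exocytosis through PKC without needing a large calcium spike, and these cells contain many vesicles that fuse over minutes. The number and timing of fusions may change, but the readout is a fraction of the fusions that occur. It would shift only if the remaining vesicles carried substantially different channels, and I see no good reason to expect that.

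Could the bumps be hidden? Empty stores open store-operated channels, so cytoplasmic calcium will probably sit higher, and Fluo-4 is a fairly high-affinity dye. To erase many bumps, though, that plateau would have to approach saturation, roughly a micromolar or more. After 20 minutes, with plasma membrane pumps still working, I would expect a few hundred nanomolar at most, and PKC activation tends to restrain this entry. Control cells also have raised calcium after ATP. The bumps may lose some contrast, but most should remain visible, and ionomycin at the end would confirm the headroom.

So I would expect about 60% in the treated cells too, with no clear difference from their paired DMSO dishes. There may be fewer early fusions and a much smaller global ATP transient, which would usefully confirm store depletion. Removing bath calcium is the treatment that should drive the percentage towards zero.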